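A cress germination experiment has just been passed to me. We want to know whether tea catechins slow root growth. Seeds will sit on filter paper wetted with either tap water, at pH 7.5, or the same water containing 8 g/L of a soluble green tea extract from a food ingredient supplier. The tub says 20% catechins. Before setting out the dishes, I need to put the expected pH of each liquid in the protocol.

What will actually be in each litre? There will be 1.6 g of catechins and 6.4 g of material I know nothing about. The catechins alone would leave the water near neutral, but they keep best in acid, so the manufacturer may have acidified the blend. Tap water has little bicarbonate to spare.

I will therefore write 7.5 for the control and tentatively 4 to 4.5 for the extract. There is little evidence on how widely that applies across brands, and very alkaline water could soften the drop considerably.

To settle it, I will read the specification for acidulants, carriers and solution pH. Then I will dissolve 0.80 g in 100 mL of our tap water and measure it at room temperature beside the plain water. Those readings will replace my estimates.

If the drop is real, I need a third set of dishes containing water acidified to the same pH. Otherwise I could blame catechins for short roots that were caused by acidity.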